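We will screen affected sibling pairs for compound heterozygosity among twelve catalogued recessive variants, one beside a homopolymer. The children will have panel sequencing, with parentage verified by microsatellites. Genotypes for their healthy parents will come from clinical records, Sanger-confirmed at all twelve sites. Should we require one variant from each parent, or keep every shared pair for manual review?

Misattributed parentage would upset either approach, but the microsatellites exclude it. The first option does impose an absolute requirement, and those can remove real but poorly detected cases, much as dropping rare DNA contacts misplaces chromosomes in models of the nucleus. In family sequencing, that happens when a caller overlooks a parent's allele, often beside a repeat, which is why open searches start from the siblings and inspect parental reads. Here, however, every eligible parental genotype is independently confirmed, including the homopolymer site. Manual review has no overlooked carrier to recover, so use the ordinary filter.

1. List the catalogued variants shared by each sibling pair.
2. Attach the recorded parental genotypes.
3. Report genes with one paternal and one maternal variant.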